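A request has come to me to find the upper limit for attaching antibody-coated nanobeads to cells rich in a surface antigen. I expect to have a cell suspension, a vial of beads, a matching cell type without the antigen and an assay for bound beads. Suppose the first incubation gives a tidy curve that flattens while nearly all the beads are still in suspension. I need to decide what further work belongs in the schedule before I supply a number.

The number has to survive an offer of more beads. Human T cells and monocytes labelled once with 150 nm HMX beads can plateau at a third to a half of what they can carry, with nearly all the beads free. I can't assume that gap here, or exclude it.

My first checks are a doubled dose and a fresh-bead challenge. For the challenge, I split cells at the plateau three ways and measure one portion immediately. I pellet the others, return one to its own supernatant, give the other fresh beads at the original concentration, and incubate both for 30 minutes. Specific gain with fresh beads alone indicates depletion, whereas equal gains suggest time or handling. The antigen-negative cells follow along to reveal background and aggregates.

If neither fresh beads nor doubling adds anything, I can use the first plateau. Otherwise I will keep pelleting, adding beads and incubating for 30 minutes, measuring after each round, and supply the number at which specific loading stays flat.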